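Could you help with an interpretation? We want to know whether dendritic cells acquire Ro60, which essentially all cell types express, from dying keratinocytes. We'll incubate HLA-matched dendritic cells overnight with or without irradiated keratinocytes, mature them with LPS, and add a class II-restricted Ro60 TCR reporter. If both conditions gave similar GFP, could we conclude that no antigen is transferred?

Your recipients already own the thing you're delivering. In that position a control can behave as though treated, concealing whatever the treatment contributes. There's a human enzyme, UDP-glucose dehydrogenase, that acts inhibited before anyone adds inhibitor, because it carries a lookalike molecule from the bacteria used to make it.

For you, the hidden cargo would be peptides from the dendritic cells' own Ro60. Transfer could be efficient and still add little GFP, so you'd wrongly rule it out.

An autoreactive TCR can respond to unfed dendritic cells, probably through such endogenous presentation, and so show no fold increase. Find out whether yours does by applying HLA blocker or isotype, at 10 µg/mL, both with and without keratinocytes. A high, blockable unfed signal would make your negative result inconclusive. Compare monocytes or PBMCs from the same donor too, using Ro60 immune complexes as a positive control. Ask about transfer in whichever presenter stays quiet when unfed and responds clearly to those complexes, but apply the answer only to that cell type; for dendritic cells themselves, try knocking down their own Ro60 first.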